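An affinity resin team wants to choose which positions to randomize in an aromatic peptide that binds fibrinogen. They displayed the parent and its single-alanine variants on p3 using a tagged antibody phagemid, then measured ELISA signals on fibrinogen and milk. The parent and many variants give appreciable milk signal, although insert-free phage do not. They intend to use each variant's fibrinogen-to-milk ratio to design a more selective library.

Each ratio is roughly (recognition + background) / background. Background can include sticking that requires both peptide and long linker, which insert-free phage never measure. A substitution could therefore improve the ratio by fixing something absent from the resin. So first rebuild the parent with only three alanines before p3. Titrate both formats and their empty vectors, virion-matched, on fibrinogen and milk. This check matters because supporting evidence is limited. If background falls and recognition remains, repeat the scan in the short vector, then fix essential positions and randomize tolerant ones there.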